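# When to photobleach autofluorescent tissue in RNAscope

When running fluorescent RNAscope on autofluorescent tissue, you might expect to bleach during pretreatment, before alkaline peroxide can damage probes, amplifiers or dyes. However, bleaching before probe hybridization makes staining worse, although the evidence is anecdotal. One guess is that the alkali degrades the target RNA. Oxidation, or overprocessing in combination with retrieval and protease, could also be responsible.

Whichever cause is right, start by bleaching after AMP3 and before the first HRP reagent. This costs only 30 minutes and some rinses midway through the run.

1. Complete probe hybridization and AMP1–3, then rinse briefly in PBS.
2. Lay the slides flat in a clear dish containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS.
3. Place the dish on a white lightbox for 30 minutes.
4. Rinse thoroughly with sterile deionized water and wash buffer, then resume with the channel-specific HRP reagents and fluorophores.

Sections bleached this way show fluorescent spots that can be detected and counted automatically, though how much of the original signal survives isn't established.

This order works on 5 μm FFPE human kidney tumor sections with automated RNAscope Multiplex Fluorescent v2 and tyramide detection. Its performance with other tissues, frozen sections, manual staining, other FISH chemistries or low-abundance transcripts isn't established. The usual rule of bleaching before adding fluorophores still holds, because the bleach can destroy dyes.

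To tell whether it is working in your tissue, stain adjacent sections with the positive control probe POLR2A and the negative control probe dapB. Bleach one set after AMP3 and leave another unbleached. If you would prefer to bleach during pretreatment, include a set bleached before hybridization. Compare background and spots per cell at identical imaging and analysis settings. Subtract each set's dapB count from its POLR2A count, because autofluorescent specks can be counted as spots. You want lower background, preserved POLR2A counts and a clean dapB control.

If this check shows that the later bleach reduces counts, first try shortening it while keeping it after AMP3. The effect of a shorter bleach on signal and background isn't established, so repeat the comparison.

Skip bleaching if unbleached spots are already clear. If both timings preserve counts and lower background, use either. Otherwise, bleach after AMP3 and before HRP, for a duration that passes your check.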